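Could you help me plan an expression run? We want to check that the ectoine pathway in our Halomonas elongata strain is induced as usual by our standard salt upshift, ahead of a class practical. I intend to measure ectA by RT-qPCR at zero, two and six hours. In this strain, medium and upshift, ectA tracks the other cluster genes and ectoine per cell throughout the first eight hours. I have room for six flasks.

Your ectA assay will do the job. A lone marker is risky when nobody has checked what it represents, because genes in a cluster can give conflicting readings, as they do in a nitrogen-starved Microcystis strain. You already know that ectA follows its neighbours and the product under exactly this treatment, and your last sample falls inside the window covered.

1. Give three flasks the standard upshift and leave three at the starting salinity.
2. Sample all six at zero, two and six hours, stabilising the RNA immediately.
3. Treat with DNase and prepare cDNA by your established protocol.
4. Run ectA and your salt-stable reference genes, with no-template and no-reverse-transcriptase controls.
5. For each sample, subtract the mean reference Cq from the ectA Cq. Subtract the control average from the upshift average at each time to obtain ΔΔCq. With efficiencies near 100%, the fold change is 2^(−ΔΔCq).

Report that value and its confidence interval as your measure of pathway induction, and go ahead with the six flasks.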